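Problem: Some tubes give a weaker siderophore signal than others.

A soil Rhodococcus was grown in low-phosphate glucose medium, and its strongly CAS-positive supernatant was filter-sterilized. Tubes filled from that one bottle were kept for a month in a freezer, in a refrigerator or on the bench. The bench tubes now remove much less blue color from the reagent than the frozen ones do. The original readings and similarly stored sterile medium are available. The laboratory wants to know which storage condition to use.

**Diagnosis:** The likely explanation is loss of iron-binding activity during storage.

Weak CAS results can be deceptive when living strains are being judged, because a good producer may make little on a given carbon source or with reduced phosphate. In that setting, glucose and succinate cultures should be compared before anything is rejected. These tubes, however, all came from one bottle of cell-free liquid. They started with the same siderophore content, and production had ended before they were separated. The growth substrate cannot account for their differences, so no additional cultures are needed.

**Action:** Complete an ordinary stability comparison.

1. Bring several tubes from each storage condition to room temperature and mix them. Set aside any that show contamination or evaporation.
2. Use the sterile medium stored alongside each group as its blank. Check that it gives about the same reading as water when reagent is added.
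3. Make fresh desferrioxamine B standards in the medium. If a sample needs dilution to fall within the linear range, dilute its blank and the medium for the standards to the same extent.
4. Add one batch of CAS reagent throughout, let the color settle, and measure at 630 nm.
5. Work out (blank − sample)/blank, read the equivalent concentration from the curve, and multiply by any dilution factor.
6. Calculate the percentage retained as 100 × stored titer/original titer. If the original run lacked standards, compare the stored groups only with one another.
7. Choose the condition that retains the most activity. When two are within the scatter of their replicates, use the more convenient one.

**Interpretation:** If the bench tubes remain clearly lower, accept the result and stop storing this supernatant at room temperature. Report the change as lost CAS activity, since the assay does not reveal what happened to the molecules.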